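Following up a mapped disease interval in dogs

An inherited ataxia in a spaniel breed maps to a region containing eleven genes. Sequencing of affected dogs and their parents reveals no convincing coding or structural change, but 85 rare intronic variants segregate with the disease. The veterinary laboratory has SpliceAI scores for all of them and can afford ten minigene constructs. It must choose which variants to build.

Divide the constructs among three separately ranked groups: general predictor hits, branchpoint changes and new acceptors. Taking the ten highest scores is unsafe because SpliceAI can give a broken branchpoint little or no signal. Relaxing the threshold will not single out a variant scored at zero.

Locate branchpoints using any experimental and predicted canine maps, taking sites 3–100 nucleotides before acceptors. If no map exists, search for the branchpoint consensus 15–40 nucleotides before each acceptor, reading the transcribed strand. Select substitutions and deletions that reach the branchpoint or either of the two preceding bases. Favor loss of the entire motif, changes at the branchpoint or −2, and introns with a single site. Poor conservation is no reason to discard one.

For the new acceptor group, collect every variant that creates an acceptor dinucleotide between a branchpoint and the normal intron end, including weak sites.

Build constructs that can reveal both skipping and retention. These rules come from human genetics, and the consensus search is unvalidated, so first check that your script recovers published human variants of both kinds.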